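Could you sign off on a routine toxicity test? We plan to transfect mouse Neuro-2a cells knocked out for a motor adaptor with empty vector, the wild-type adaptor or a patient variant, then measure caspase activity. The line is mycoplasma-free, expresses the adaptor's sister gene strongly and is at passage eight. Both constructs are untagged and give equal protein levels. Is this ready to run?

Unequal expression would be the usual objection, but your protein levels already match. What holds me back is that deleting a gene may leave its function covered by another. Putting the gene back can then overshoot what cells tolerate, so even the normal protein looks poisonous.

If the sister protein does your adaptor's work, wild type could kill as many cells as the variant, and you would wrongly clear the mutation. That is only a suspicion for your adaptor, and the overshoot explanation is unproven.

Still, a redundant paralog can conceal a variant's toxic gain of function, so expand your three conditions to six. Give each plasmid after either control siRNA or siRNA against the sister gene, starting with a 24-hour head start. Choose a dose that leaves empty-vector cells healthy, since they will lack both proteins, and confirm depletion at harvest. Express each result relative to vector with the same siRNA. If masking is at work, knockdown should relieve wild-type toxicity and leave the variant's in place.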